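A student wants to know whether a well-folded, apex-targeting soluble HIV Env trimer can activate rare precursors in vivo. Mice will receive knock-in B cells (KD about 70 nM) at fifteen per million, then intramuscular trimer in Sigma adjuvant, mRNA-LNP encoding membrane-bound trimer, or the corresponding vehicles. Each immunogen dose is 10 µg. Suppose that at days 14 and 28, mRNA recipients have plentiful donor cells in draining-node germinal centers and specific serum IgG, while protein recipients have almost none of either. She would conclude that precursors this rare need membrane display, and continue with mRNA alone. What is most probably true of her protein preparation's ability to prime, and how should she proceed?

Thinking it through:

What does the mRNA result tell me? The transferred cells are present, functional and able to respond at fifteen per million. So failed transfer and anergy are poor explanations for the protein arm.

Is the protein itself bad? It is described as well folded. An emulsion could disturb the apex, but nothing here points to that. Is binding too weak? An affinity of 70 nM is respectable for a naive cell. Rarity makes competition harder, and a soluble trimer exposes a distracting base. It also offers only one apex site. These could reduce recruitment, but I wouldn't expect them to make priming impossible. Could she have missed the response in time? That is unlikely with two sampling days and no serum IgG.

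So why do we expect trimer in Sigma adjuvant to work at all? In these mouse transfer models, it is commonly given intraperitoneally, with responses read in the spleen. Does that success carry over to muscle? It need not. Intraperitoneal antigen reaches the spleen's large B cell pool. A small intramuscular injection relies on a few draining nodes. A node with a million B cells holds only about fifteen precursors at once. Recruiting more depends on intact antigen and stimulation lasting while others circulate through. The mRNA-LNP suits this route, since it makes antigen for days and strongly supports follicular helper cells. A protein bolus in this emulsion may do much less there.

Has she isolated membrane display, then? No. Display, adjuvant and antigen persistence all changed together. Equal masses of RNA and protein aren't equal antigen doses either.

I think her protein most probably can prime these cells, and that its intramuscular delivery in this adjuvant fell short. I am moderately confident. Before dropping it, she should give the same preparation intraperitoneally at the same precursor frequency, then measure splenic donor germinal center cells and serum IgG.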